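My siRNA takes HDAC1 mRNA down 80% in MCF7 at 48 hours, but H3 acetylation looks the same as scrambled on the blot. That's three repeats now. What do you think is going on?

My best bet is that HDAC2 is covering for HDAC1. They share complexes, and losing either alone often leaves bulk H3 acetylation unchanged, so your result is quite plausible.

The possibilities, in order, are these:

- HDAC2 is compensating. Its protein often rises when HDAC1 falls, although it can compensate without rising. Knock down both together.
- HDAC1 protein is still there. It is fairly stable, so it can lag well behind the mRNA. Harvest at 72 to 96 hours, retransfecting at 48 if needed.
- The blot is missing a modest change. Pan-acetyl H3 antibodies can hide site-specific effects, and histone signals saturate easily. Try H3K9ac and H3K27ac on 1 to 2 µg of acid-extracted histones, normalised to total H3, with 5 mM sodium butyrate in the harvest buffers.

Next time, run scrambled, siHDAC1, siHDAC2 and both, at about 10 nM each with total siRNA matched. Harvest at 72 hours and blot for both enzymes alongside the marks. Include 1 µM entinostat for 24 hours as a positive control. If that shows no increase, fix the detection first. If only the double knockdown and drug raise acetylation, you have redundancy.

If you need an HDAC1-specific effect, try qPCR for a responsive gene such as CDKN1A, then acetyl-H3 ChIP-qPCR there, since local changes disappear in a bulk blot.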